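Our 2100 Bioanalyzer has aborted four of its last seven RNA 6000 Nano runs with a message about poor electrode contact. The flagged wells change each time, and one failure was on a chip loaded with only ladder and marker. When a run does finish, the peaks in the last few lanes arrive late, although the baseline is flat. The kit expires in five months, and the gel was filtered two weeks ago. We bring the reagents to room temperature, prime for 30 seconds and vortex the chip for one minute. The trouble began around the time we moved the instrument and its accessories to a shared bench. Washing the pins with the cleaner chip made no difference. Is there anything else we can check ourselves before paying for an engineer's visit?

Check the priming station first. Wandering contact errors and late peaks suggest incompletely filled channels, and its settings or seal may have been disturbed in the move.

For RNA Nano, the base plate belongs in position C and the syringe clip in the top position. Tighten the syringe and inspect the gasket for cracks or dried gel. Prime from 1 ml, making sure the lid clicks shut. On release, the plunger should spring back to at least 0.3 ml. If it doesn't, replace the syringe and gasket.

Then run a ladder and marker chip, ideally primed on a borrowed station, pipetting to the well bottoms without bubbles and leaving none empty. If that fails too, run the software's hardware diagnostics and try another electrode cartridge before booking the engineer.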